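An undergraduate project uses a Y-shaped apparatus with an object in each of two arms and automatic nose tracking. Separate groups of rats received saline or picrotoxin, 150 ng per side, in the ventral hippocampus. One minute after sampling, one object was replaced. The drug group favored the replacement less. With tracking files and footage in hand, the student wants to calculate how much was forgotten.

First score the footage for wet dog shakes and convulsions, and compare sampling times. The reason follows from the measurement. Preference, (novel − familiar)/(novel + familiar), depends on exposure, memory and condition at test. This supposedly subconvulsive dose, or even 100 ng, can reduce exposure and cause seizure signs in most unstressed rats. With two inputs altered, you cannot solve for memory, so check whether the deficit persists without either change. Nor does one minute exclude hippocampal involvement, since dorsal inactivation can impair performance then. Laboratories disagree, so verify locally with dose pilots and muscimol controls.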